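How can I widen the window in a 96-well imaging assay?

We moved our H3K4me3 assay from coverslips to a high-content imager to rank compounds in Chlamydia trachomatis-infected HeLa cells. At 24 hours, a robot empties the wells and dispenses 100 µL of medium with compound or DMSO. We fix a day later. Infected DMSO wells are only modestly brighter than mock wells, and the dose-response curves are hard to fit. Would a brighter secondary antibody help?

Check the robot's program first. It feeds the cells as it doses them, and a feed at 24 hours removes part of the hypermethylation you would otherwise see at 48. Because the DMSO wells are fed too, they remain legitimate controls, but nothing on your plate shows the missing signal.

Have the robot leave the old medium in place. Add V × C / (S − C), where V is the well volume, C the desired concentration, and S the working stock concentration. For 10 µM in 100 µL, dispense 2 µL of 510 µM stock and mix gently, keeping DMSO equal throughout.

Reserve wells that the tips never enter, plus wells that get only a medium exchange, with infected and mock versions of each. Skipped versus exchanged tells you how much window feeding costs. Skipped versus DMSO tells you whether the new program keeps it. That check matters, because the advantage of direct addition is inferred and has not been established head to head.

When ranking hits, score single nuclei with inclusions excluded, and flag compounds that also reduce inclusion signal, as they may simply be antibacterial.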